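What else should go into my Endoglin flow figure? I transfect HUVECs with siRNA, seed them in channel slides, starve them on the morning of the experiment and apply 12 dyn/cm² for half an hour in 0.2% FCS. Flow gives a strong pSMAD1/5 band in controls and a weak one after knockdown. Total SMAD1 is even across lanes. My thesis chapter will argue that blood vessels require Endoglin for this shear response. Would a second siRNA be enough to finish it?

A second siRNA checks specificity, but your claim depends far more on repeating this in unstarved cells in 20% serum, both early and after a day of flow.

FCS is your source of BMP9 and BMP10. Multiply its fraction by about 0.5–15 ng/mL to estimate BMP9. You currently have 1–30 pg/mL, while the receptor ALK1 is half-activated around 50 pg/mL. With so little available, a protein that helps capture it can appear essential. Even 2% is borderline, whereas 20% provides 100–3,000 pg/mL.

1. Bring both groups to confluence in M199 containing 20% FCS, heparin and endothelial growth supplement. Use that medium throughout, for static controls as well. Batches differ, so test whether a BMP9 spike increases the signal further.
2. Use a low and a high shear, say 1 and 30 dyn/cm². Ease into long high-shear runs with 60 minutes at 2.5, then 30 minutes apiece at 5, 10 and 20.
3. Collect different slides at 30 minutes and 24 hours.
4. Retain a ligand-poor arm, with four hours free of serum and supplement followed by 30 minutes of shear in 0.2% FCS. Include BMP9 add-back to see whether that is the serum component responsible.
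5. Duplicate the long runs in medium pretreated for 30 minutes with the BMP9/10 trap ALK1-Fc at 50 ng/mL.
6. Judge knockdown against control within each condition, and corroborate with ID3 and EDN1 qPCR.

Your acute defect will probably vanish in full medium. By 24 hours, knockdown should actually increase pSMAD1/5 at both shears, and the trap should cancel the increase. Adapted high-shear controls should align and show higher KLF2 but lower pSMAD1/5 than low-shear controls, although brief high shear gives the stronger phospho band in starved cells.

Argue for a physiological requirement only if the loss survives in 20% FCS. The evidence behind these expectations is limited to HUVEC cultures, so statements about vessels need checking in vessels.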